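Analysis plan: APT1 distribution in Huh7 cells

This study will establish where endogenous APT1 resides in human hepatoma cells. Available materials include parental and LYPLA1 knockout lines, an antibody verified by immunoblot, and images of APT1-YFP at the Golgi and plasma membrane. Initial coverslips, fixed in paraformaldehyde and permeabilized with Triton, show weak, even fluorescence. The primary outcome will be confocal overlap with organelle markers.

Replace permeabilization with denaturing retrieval: give fixed cells 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA (pH 9.0), then 5 minutes at 95°C, before cooling, washing, blocking and staining. Triton alone can leave endogenous APT1 undetectable, probably because its epitope stays hidden. Expect overlap mainly with mitochondrial TOM20. The YFP pattern is probably caused by the tag and will not guide optimization. Because findings differ between laboratories, test both preparations in both lines, and analyze only staining that the knockout abolishes.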